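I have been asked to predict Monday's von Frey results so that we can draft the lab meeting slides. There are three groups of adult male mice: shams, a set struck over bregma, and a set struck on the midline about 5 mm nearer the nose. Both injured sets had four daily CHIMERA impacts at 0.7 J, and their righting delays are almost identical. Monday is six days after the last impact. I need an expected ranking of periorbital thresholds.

My first instinct is to give both injured sets the same drop, or to give the forward set a larger one because those hits were nearer the tested skin. Neither holds up. Righting tells me about unconsciousness, and a mouse can be knocked out without measurable trigeminal sensitization. I need to predict from location.

I will put the bregma set clearly lowest, perhaps most of a gram below sham, and the forward set about level with sham. Nearby innervated sutures and vessels or different head motion might account for that, but I cannot claim either mechanism.

Before Monday, I will check whether the recorded positions were verified with an inked piston. I will keep the injured sets separate, since pooling would dilute a bregma effect. Then I will fit threshold = sham mean + site effect and report bregma minus forward with its confidence interval.

That contrast will also test my forecast, which rests on sparse evidence. Even if the forward mice test normally, I cannot call them free of pain from one evoked measure on one day.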